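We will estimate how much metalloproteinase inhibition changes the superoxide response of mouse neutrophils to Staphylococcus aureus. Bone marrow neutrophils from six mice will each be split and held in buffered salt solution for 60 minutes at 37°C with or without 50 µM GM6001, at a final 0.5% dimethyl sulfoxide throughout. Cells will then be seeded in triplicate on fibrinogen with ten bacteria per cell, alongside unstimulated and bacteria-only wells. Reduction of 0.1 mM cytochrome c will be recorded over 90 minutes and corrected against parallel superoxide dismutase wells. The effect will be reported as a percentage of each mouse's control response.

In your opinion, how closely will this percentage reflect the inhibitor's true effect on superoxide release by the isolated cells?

Because the result is a ratio within each mouse, I'm looking for something that affects the treated and control cells unequally, or compresses the difference between them. The solvent, the warm hour in buffer and the fibrinogen are shared, so they set the conditions under which the effect is measured without obviously biasing it.

My first thought is that the cytochrome c could run out, making unequal responses look alike. At 0.1 mM, a 200 µl well holds 20 nmol. Roughly 100,000 to 200,000 mouse marrow neutrophils should release a few nanomoles over this period, leaving reasonable headroom. Much denser seeding could matter, but the recorded traces would show it by flattening near full reduction.

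Next I wonder about the detection chemistry. Bacteria can reduce cytochrome c directly, but the dismutase subtraction removes that contribution. GM6001 is a hydroxamate and could conceivably react with oxidants, but at 50 µM it would have to react with superoxide about as quickly as cytochrome c does to steal much signal. That is unlikely for a simple hydroxamate at neutral pH.

Finally, cytochrome c misses superoxide made inside sealed phagosomes. If the inhibitor changed uptake, it could shift production between the inside and outside of the cell. That would matter for a claim about total oxidase activity, but the quantity wanted here is release, and such a shift would be a real change in release.

I expect the percentage to reflect the inhibitor's true effect on extracellular superoxide closely, within ordinary assay scatter. I would calculate it from the dismutase-inhibitable signal above the matching unstimulated baseline, keeping GM6001 present during the recording because its inhibition is reversible, and report it as the effect of 50 µM GM6001 under these conditions.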